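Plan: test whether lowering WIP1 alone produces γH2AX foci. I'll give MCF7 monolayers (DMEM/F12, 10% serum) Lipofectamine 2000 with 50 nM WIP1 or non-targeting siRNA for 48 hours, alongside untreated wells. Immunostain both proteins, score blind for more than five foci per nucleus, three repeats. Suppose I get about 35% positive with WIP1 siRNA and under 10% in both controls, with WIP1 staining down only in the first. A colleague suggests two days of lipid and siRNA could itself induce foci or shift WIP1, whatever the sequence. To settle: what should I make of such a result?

The signal starts as H2AX phosphorylated by ATM and related kinases at breaks or stressed replication forks, and it is removed by phosphatases, including WIP1. Lipid and siRNA could feed this pool by stressing the cells. However, the non-targeting wells receive the same lipid, RNA dose and 48 hours of exposure. To explain the result, transfection would have to push those wells towards 35% too, yet they remain below 10%, like the untreated wells. Their WIP1 staining also stays up, so neither part of the colleague's suggestion fits.

Next, the marked cells must survive to fixation and be counted. Damaged cells that detach would generally lower the positive fraction, while fixation, staining and the five-focus threshold are shared across conditions. These steps are unlikely to manufacture a gap of more than 25 percentage points.

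The remaining alternative is an off-target effect of the particular WIP1 sequence, which a non-targeting control cannot reveal. This is possible at 50 nM, but the on-target explanation is more economical: WIP1 is visibly reduced, it dephosphorylates γH2AX and restrains ATM, and MCF7 cells overexpress it. A second, independent siRNA or a rescue would confirm the attribution.

The result should be read as good evidence that lowering WIP1 increases γH2AX foci in MCF7 cells without an added damaging agent, and that general transfection stress is not responsible. The foci need not represent additional DNA breaks, since slower removal of the phosphate at ordinary endogenous lesions would also produce them.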